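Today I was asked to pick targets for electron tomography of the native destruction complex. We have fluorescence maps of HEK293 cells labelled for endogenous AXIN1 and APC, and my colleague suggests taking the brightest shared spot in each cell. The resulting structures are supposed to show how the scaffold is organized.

Choosing by brightness risks reconstructing an aggregate. Even without overexpression, HEK293's adenoviral E1B-55k pulls AXIN1, APC, DVL2 and tankyrase together, typically into one 1–4 µm perinuclear body. Its prominence varies by lab, and position cannot identify it, so I will co-stain our cells for E1B-55k. Spots overlapping the hole-filled 3D E1B-55k mask go on a separate list, and the rest remain candidates. Before booking tomography, I will check that such candidates persist after E1B-55k knockdown with two independent siRNAs and also occur in a WNT-competent line lacking the protein.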